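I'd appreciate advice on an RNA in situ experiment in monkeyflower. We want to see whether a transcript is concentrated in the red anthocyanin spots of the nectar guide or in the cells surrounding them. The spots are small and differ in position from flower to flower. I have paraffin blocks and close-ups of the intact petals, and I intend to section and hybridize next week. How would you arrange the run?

Look at your sections before you remove the paraffin, and photograph any red you find. Your close-ups show spots on a curved petal, whereas an image in wax shows the particular cells you are about to probe.

It is tempting to assume that a water-soluble anthocyanin cannot have survived embedding. In snapdragon, however, petal pigments can stay visible in wax and then be lost during dewaxing and the rest of the in situ procedure. The evidence there is limited, and retention in monkeyflower under your protocol isn't established, so let your own slides tell you whether there is anything to record.

Cut through the spotted area and the tissue around it. Inspect the mounted ribbons, and save each picture with its slide number and section position. Then dewax and hybridize as you normally would, find those sections again, and compare the signal with the recorded spots. Use visible red as a guide to pigmented tissue, without taking a blank stretch as proof that no spot was there.

Set aside time for this imaging between the microtome and the first solvent bath.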